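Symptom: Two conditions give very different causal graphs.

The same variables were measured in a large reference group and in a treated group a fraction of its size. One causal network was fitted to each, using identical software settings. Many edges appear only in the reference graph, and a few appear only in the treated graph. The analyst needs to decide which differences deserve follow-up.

Likely cause: Single fits are unstable, and weak edges common to both conditions are often detected only where observations are plentiful.

Remedy: Build two rankings, each with its own resampling scheme. An edge's frequency is the fraction of refitted graphs containing it.

1. For reference-only edges, bootstrap each group with replacement at its own full size. Rank by reference frequency minus treated frequency. Resist shrinking the reference group here, because the real signal lost usually outweighs the bias removed.
2. For treated-only edges, keep the treated bootstraps, but repeatedly subsample the reference group without replacement to the treated group's size. Rank by treated frequency minus subsampled reference frequency. This tends to reduce the subtracted term at no cost to power in the treated group, and generally ties or improves AUROC, a measure of overall ranking quality.

Verification: Weak shared edges can still rank as reference-only. Support comes mainly from sparse linear Gaussian networks, so check the rankings and choose cutoffs on simulations resembling your data. If precision is the priority, also try full-size bootstraps in step 2.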